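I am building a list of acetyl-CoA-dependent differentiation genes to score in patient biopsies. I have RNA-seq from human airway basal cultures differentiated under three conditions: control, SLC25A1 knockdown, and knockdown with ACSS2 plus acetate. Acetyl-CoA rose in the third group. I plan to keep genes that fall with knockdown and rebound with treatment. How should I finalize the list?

That filter would probably discard the ciliation genes you want. In these cells, the acetate bypass can suppress ciliated fate further despite higher total acetyl-CoA, so failure to rebound does not show independence.

Sequence knockdown cells expressing the citrate importer SLC13A5, with and without citrate, after confirming uptake and improved ciliation. Keep genes that recover even partly with citrate and also fall with ACLY knockdown. Label them citrate-route-dependent candidates. Analyze the ACSS2 group separately, adding ACSS2-expressing control cells, because either distinct pools or overexpression damage could explain its behavior.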